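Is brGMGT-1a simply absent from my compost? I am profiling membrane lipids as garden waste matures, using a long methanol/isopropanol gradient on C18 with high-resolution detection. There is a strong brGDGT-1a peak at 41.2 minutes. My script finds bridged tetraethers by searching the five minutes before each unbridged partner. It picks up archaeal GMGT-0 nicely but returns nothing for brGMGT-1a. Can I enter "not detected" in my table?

Not yet, because your script stops just short of the most promising place. Its rule suits isoprenoid compounds such as GMGT-0, but brGMGT-1a is expected slightly later than its partner. Plot m/z 1019.994 within 3 ppm and inspect 41.2 to 42.2 minutes by eye. Delays of about 0.4 and 0.7 minutes would give you twin peaks near 41.6 and 41.9. Scan the remainder too, as those figures have a narrow basis in one method for marine extracts, and compost could differ.

Get MS/MS on whatever turns up. If a whole alkyl chain comes off readily, suspect brGDGT-1b, which has exactly the same mass. The bridge largely prevents that loss.

To establish the position on your system, put a characterised extract containing brGMGTs through your gradient and a normal-phase one, and see whether the distributions agree. If your compost has both confirmed peaks, report their combined adduct areas relative to an internal standard. If it has no confirmed candidate while the reference works, "not detected" is fair.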